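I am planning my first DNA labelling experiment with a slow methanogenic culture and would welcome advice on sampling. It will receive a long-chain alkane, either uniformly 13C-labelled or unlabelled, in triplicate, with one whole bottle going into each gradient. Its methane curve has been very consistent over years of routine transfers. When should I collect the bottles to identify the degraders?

Collect each treatment when it reaches the same conversion, meaning methane above substrate-free controls divided by theoretical yield. Although ordinary isotope effects are slight, labelled hexadecane cultures can trail by many weeks, leaving same-day samples underlabelled and at different stages. Evidence is limited, so follow both curves yourself.

If you cannot, multiply your usual time to target by 0.9, 1 and 1.15 for the unlabelled bottles, and by 1.05, 1.4 and 1.7 for the labelled ones. These are starting estimates. Measure conversion before extracting, and compare the closest pairs.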